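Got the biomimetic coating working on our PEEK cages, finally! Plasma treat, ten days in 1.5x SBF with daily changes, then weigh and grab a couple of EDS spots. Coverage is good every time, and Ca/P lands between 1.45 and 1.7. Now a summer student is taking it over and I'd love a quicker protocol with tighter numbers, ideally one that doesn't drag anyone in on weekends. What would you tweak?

I'd add a short nucleation step in concentrated solution, then grow in your existing 1.5x SBF from Monday to Friday. Much of a long soak goes on getting the first mineral to form.

1. On Monday, plasma treat as usual and immerse within about 15 minutes, because the activation fades.
2. Seed for about two hours at room temperature in 10x SBF, adding bicarbonate to about 10 mM just before use. Rinse gently.
3. Grow for four days at 37 °C with daily changes. Fix the volume at about 10 mL or more per square centimetre, set pH 7.4 at temperature, and suspend the cages with gentle shaking so the interiors get fresh solution.
4. On Friday, rinse three times in deionised water and leave in a desiccator. Weigh on Monday alongside a cage soaked only in water, since PEEK takes up a little moisture.
5. Replace the two EDS spots with five to ten areas on a flat face, at fixed settings and against an apatite reference.

That last change will probably tighten the numbers most. Your spread is ordinary for spots on a rough coating, and biomimetic apatite is usually calcium-deficient, so don't chase 1.67. Mass gain per area is the better routine check, with ICP on a dissolved coating when you need a firm ratio.

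Have the student compare three cages by each route first, checking internal coverage, adhesion and phase by diffraction or FTIR, since fast deposition can give brushite or octacalcium phosphate. If the coating is thin, extend seeding to four hours. If it flakes, or must match earlier work, keep your original route and trial weekday-only changes with double the volume on Fridays.

Make the SBF weekly, refrigerate it in unscratched plastic, and discard any that turns cloudy.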